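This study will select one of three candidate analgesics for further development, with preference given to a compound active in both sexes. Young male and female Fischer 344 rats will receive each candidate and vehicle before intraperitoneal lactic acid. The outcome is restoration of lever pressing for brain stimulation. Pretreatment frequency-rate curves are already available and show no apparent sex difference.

Candidates will be ranked only after the acid has been calibrated within each sex. Females are expected to need roughly a third of the male concentration. A common 1.8% challenge could make weak candidates appear effective only in males. A common 5.4% challenge could virtually abolish female responding and leave it impaired for two weeks or longer, so females will never receive it.

Because supporting evidence is sparse and findings vary between laboratories, an ascending pilot at 1 ml/kg will check these expectations locally. It will identify concentrations producing similar, partial reductions in fitted maximal rate (Rmax), provisionally 1.8% for females and 5.4% for males.

The primary endpoint is preinjection minus postinjection Rmax. The secondary endpoint is the increase in log EF50, where EF50 is the frequency supporting half-maximal responding. Retesting requires return to the animal's original baseline, since both endpoints can mask carryover. Treatment order will be counterbalanced, with ketoprofen as positive control.

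Rankings against vehicle will be reported separately by sex, alongside acid concentration. Behavioral matching will not be interpreted as equal pain.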